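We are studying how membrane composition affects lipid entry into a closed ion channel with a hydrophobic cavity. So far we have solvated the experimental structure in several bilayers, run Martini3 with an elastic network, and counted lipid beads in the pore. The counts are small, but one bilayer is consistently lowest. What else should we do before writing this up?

Repeat every bilayer with the cavity held dry. Your model may retain water that an atomistic pore would lose, and removing it can greatly increase lipid entry while abolishing composition differences. Delete cavity water and add a repulsive sphere acting only on water beads, tuned to empty just the cavity. Use identical weak backbone restraints in wet and dry runs to keep the protein aligned. Report the composition effect for each condition separately. Evidence for this behaviour is limited to one channel, so count your own pore water and compare it with atomistic results.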